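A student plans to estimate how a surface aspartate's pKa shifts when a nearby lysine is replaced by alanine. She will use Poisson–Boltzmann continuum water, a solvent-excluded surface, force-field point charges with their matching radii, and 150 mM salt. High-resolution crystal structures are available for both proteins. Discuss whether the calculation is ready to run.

Model answer: The usual objection, that the substitution might rearrange the protein, is met by having a structure for each form.

The plan does compare charge states inside a sharp dielectric boundary. When a solute is described quantum mechanically, part of its electron cloud spreads past that boundary, particularly in anions, and this can skew deprotonation energies. It probably helps explain why IEF-PCM with UAKS cavities overestimates unfitted amino acid pKa values, and why D-PCM improves them only when the escaped charge is explicitly compensated.

That mechanism requires a charge distribution that extends into the solvent. Here every solute charge is a point at an atomic centre, inside the surface. The enclosed charge is therefore exactly the assigned charge, whether the aspartate is protonated or not, and there is nothing to compensate.

She can proceed as planned, computing the deprotonation free energy in each protein with identical settings and dividing the difference, in kcal/mol, by 1.364 to obtain the shift at 298 K.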